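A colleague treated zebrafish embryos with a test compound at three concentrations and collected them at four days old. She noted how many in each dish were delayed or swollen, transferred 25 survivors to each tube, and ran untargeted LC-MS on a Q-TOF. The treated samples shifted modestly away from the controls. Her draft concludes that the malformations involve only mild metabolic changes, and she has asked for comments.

A modest shift can arise when strongly affected animals share a tube with barely affected ones. Under identical exposure, delayed or swollen larvae may be metabolically distinct while normal-looking ones resemble controls. Her extracts report the average, so they cannot distinguish a small change in every larva from a large change in a few. The conclusion does not yet follow.

The extra tissue may also have been unnecessary, since a sensitive instrument can recover about as many filtered features from one larva of this age as from ten. That does not hold in every lab. She should run tubes of one, two and ten, comparing filtered counts and the metabolites she cares about.

If singles hold up, I recommend repeating the exposure in individual wells, then scoring and freezing every survivor separately. She should extract 8–12 per condition, both normal and abnormal, each in 500 µL of 80% isopropanol. Only the quality-control reference needs pooling. A principal component plot labeled by phenotype will then show whether the malformed animals stand apart.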